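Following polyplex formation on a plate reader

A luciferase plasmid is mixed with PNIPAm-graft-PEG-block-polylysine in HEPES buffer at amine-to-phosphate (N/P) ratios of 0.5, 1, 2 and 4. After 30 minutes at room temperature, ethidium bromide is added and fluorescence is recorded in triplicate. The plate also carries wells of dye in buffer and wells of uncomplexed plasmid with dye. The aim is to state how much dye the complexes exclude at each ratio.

This layout needs four more sets of wells, one per ratio, containing polymer and dye without plasmid. Match their polymer concentration, buffer, incubation and temperature to the samples, and read everything together.

These wells matter because such copolymers can quench ethidium by roughly 25%. Subtracting dye alone then removes too much background, and a sample containing accessible DNA can appear fully protected. The size of the effect is not well established and must be measured for each system.

Call the dye-only reading B, free plasmid D, the polyplex S and its matched blank P. First find the quenched fraction, q = 1 − P/B. Only if q is zero within error throughout will a single blank serve. Otherwise, use:

Relative dye accessibility (%) = 100 × (S − P)/(D − B)

For example, if D is five times B and q is 0.25, an apparent zero is really about 6%.

The subtraction is approximate, since bound and free polymer may quench differently. Look for a plateau in the corrected curve, confirm binding by gel retardation, and assess compactness separately by light scattering.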